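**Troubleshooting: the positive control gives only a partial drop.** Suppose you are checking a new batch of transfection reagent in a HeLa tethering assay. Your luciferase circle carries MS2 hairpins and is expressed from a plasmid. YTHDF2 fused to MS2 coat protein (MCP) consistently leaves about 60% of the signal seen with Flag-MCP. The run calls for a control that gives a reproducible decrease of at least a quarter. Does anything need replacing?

**Assessment:** The control is behaving normally. Tethered YTHDF2 is expected to take about 40% off the output of a plasmid-derived circle. Sticking to known circle-decay factors is costly when you need deep silencing, as it overlooks CNOT7 and DCP1A, which strongly repress synthetic circles despite the absence of a cap or tail. Your run requires only a modest, repeatable decrease, and 60% remaining is comfortably inside your limit of 75%.

**Action:** Keep YTHDF2-MCP, record the positive control as passed, and carry on with the assay.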